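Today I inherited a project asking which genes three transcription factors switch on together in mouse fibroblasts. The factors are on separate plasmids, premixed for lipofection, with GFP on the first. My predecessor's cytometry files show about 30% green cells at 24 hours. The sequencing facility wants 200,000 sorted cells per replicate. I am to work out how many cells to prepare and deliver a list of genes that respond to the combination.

My gene list depends on what each sorted cell expresses, and green only vouches for the first plasmid. Lipofection puts thousands of copies into cells, yet perhaps just half of those expressing anything express all three. Green cells are somewhat enriched, but I should still expect roughly a fifth to a third to be incomplete. They would dilute responses that need the whole combination and contribute responses to one or two factors.

So I will first put distinguishable reporters on the other two plasmids. I need single-plasmid samples for compensation and three controls, each omitting one plasmid, to place the thresholds. I will collect only live singlets above all three, recheck their purity, and keep partial populations for comparison.

My rough expectations come from another cell line, so I will pilot fixed total DNA against a full dose of each, comparing triple-positive yield, brightness and toxicity. I don't expect extra DNA to rescue co-expression. Cells needed equals 200,000 divided by the measured triple-positive fraction. If that were 20%, I would need a million live singlets per replicate, plus an allowance for sorting losses.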